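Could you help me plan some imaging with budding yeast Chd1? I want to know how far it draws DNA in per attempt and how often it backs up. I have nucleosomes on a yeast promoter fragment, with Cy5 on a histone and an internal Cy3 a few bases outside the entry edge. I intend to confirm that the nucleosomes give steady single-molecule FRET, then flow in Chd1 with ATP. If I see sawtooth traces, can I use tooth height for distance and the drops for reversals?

Record Chd1 without hydrolysis, and test whether your label hinders sliding, before you interpret any teeth. Steady FRET from free nucleosomes cannot tell you what happens when an enzyme binds.

My concern comes from human CHD4 on single Widom 601 nucleosomes in vitro. With no ATP present, it produces slow climbs of about half the usual height, and they snap back about as often. An internal AF555, 9 bp outside the entry edge, also leaves sliding less complete. These effects aren't established for your enzyme, dye and DNA, and results aren't the same in every lab, so test your own material as follows.

1. Assemble two batches that differ only in the entry Cy3. Run Chd1 sliding reactions in parallel and resolve them on a native gel. Use the same stain for both so that they are detected equally. If the Cy3 batch repeatedly slides less, the label is interfering.
2. Image with Chd1 and no nucleotide, with Chd1 and non-hydrolysable AMP-PNP, and with Chd1 and ATP, keeping everything else equal. Give this the most care, and do it even if the gel looks normal, since binding can change FRET on a perfectly mobile substrate.
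3. Subtract each control's climb from the ATP climb. Only the height gained over both counts as an effect of hydrolysis.
4. Tally the drops in each condition without calling them reversals. They could, for example, be Chd1 letting go or strained DNA relaxing.
5. For productive sliding, build a version labelled at an exit end with no linker. With CHD4, that signal falls on sliding and is unmoved by binding, so confirm this with Chd1 alone. Use it for DNA leaving the core, and keep the entry construct for DNA coming in.

If sliding is normal and the FRET changes need hydrolysis, go ahead and describe motor-driven movement. Otherwise, present the three conditions together and drop the distance and reversal estimates.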